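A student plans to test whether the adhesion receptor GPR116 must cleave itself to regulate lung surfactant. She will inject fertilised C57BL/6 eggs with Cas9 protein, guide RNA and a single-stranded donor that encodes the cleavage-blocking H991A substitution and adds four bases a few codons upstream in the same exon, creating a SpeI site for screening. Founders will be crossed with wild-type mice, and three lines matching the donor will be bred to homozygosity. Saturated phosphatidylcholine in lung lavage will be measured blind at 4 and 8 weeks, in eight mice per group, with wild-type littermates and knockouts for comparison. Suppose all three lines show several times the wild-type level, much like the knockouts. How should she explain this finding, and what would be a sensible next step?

She has most likely made three knockout lines, so the result says nothing about whether cleavage is required. She should redesign the donor.

An edit that disables the whole protein would mimic a need for cleavage, and this one does exactly that. Four added bases in a coding exon shift the reading frame. Because they lie upstream of codon 991, H991A is never translated as intended, and neither is the seven-transmembrane domain. A premature stop will probably trigger nonsense-mediated decay, and any truncated protein that is made cannot signal. Surfactant therefore accumulates as it does in the knockouts. Agreement between three lines is no reassurance, because all carry the same frameshift.

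She can confirm this by translating the edited sequence. She should then remake the mice with H991A and a screening site created by silent substitutions, keeping the frame intact. Before interpreting their lavage, she should check that the receptor is expressed at normal levels, reaches the cell surface and is uncleaved.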